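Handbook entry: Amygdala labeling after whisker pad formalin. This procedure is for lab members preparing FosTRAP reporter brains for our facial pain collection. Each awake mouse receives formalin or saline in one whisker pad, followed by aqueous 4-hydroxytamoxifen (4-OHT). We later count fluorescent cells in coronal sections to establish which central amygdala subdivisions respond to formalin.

1. Schedule 4-OHT five hours after either injection, so 8:00 means 13:00. Dosing at the one-hour Fos peak risks permanently tagging neurons excited by the needle and handling.
2. Resist shortening the wait to two hours. Saline still raises labeling then, but barely does at five, when formalin activity continues.
3. Check both delays in new setups against 4-OHT alone, because five hours is provisional. Select for baseline-like saline and high formalin counts, regardless of which delay gives more cells.
4. Dose earlier for acute pain questions, because waiting can miss briefly active neurons.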